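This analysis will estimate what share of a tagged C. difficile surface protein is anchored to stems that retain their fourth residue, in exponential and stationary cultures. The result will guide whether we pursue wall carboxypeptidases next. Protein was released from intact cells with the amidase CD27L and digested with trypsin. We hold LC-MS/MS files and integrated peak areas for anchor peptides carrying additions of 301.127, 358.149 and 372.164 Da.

A hasty tally would count the 372.164 Da species as a tripeptide lacking position 4, and so overstate carboxypeptidase processing. This preparation can yield stems missing L-Ala despite the enzyme's annotation. The same formula then represents positions 2–4, with D-Ala still present.

We will therefore assign residue order before summing areas. A Glu-first call will require several agreeing fragments not attributable to the protein, drawn from the 129.043 Da loss, y ions shifted by 243.122 Da and the 89.048 Da loss of terminal Ala. Losses of 71.037 and 200.080 Da will indicate a true tripeptide. Peaks lacking usable spectra will be provisionally classed as positions 2–4.

If trimming is confirmed, the monomer share retaining position 4 will be the summed 372.164 and glycine-ended 358.149 areas, divided by the total including 301.127. This is a share of signal, since ionization may differ. We will also search for untrimmed stems, adding any to the appropriate class, and report dimers separately.

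Because support for trimming comes from few conditions, we will verify order in each growth phase.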